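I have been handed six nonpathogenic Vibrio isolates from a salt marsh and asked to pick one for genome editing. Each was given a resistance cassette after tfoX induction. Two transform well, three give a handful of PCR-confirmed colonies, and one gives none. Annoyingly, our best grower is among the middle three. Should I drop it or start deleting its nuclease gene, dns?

I should do neither yet. TfoX gets around chitin sensing, but comEA, comEC and comM also need QstR. If that regulator is scarce, my counts could understate an isolate 100-fold, and protecting the DNA would leave uptake limited. Checking takes only a plasmid swap.

I'll put qstR behind tfoX in one inducible operon and compare it with tfoX and empty vector in all six isolates, using 300 ng of donor with strain-matched 3 kb arms. I'll divide resistant colonies by viable cells, compare replicates on a log scale, and record zeros as below one over the viable cells screened.

The middle three are my best prospects. I expect little from the strong pair, and the blank isolate may stay blank. Evidence for rescue is thin, so my own plates must decide.

If the best grower stays weak, I'll check a quorum reporter and consider deleting luxO only if dense cultures are dim. After that come competence transcripts: broad failure to induce favors another host, while normal induction makes Dns worth pursuing.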